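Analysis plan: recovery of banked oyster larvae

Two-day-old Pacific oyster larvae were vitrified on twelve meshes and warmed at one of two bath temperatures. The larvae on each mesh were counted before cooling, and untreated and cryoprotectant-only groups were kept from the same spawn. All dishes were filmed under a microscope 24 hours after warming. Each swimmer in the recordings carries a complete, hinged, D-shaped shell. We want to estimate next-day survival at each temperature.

Survival will be calculated directly as 100 × S/N, where N is the number loaded on a mesh and S is the number of normally shaped larvae swimming directionally at 24 hours.

This ratio requires each swimmer to represent one original animal. That can fail with vitrified coral larvae, whose soft bodies can apparently crack into pieces that swim and look like small, normal larvae. In that case, volumes must be compared with untreated controls before a count is called survival. Here, every swimmer has a complete hinged shell. An oyster larva has only one, and a broken larva cannot supply complete shells to several pieces. No animal can therefore have become two counted swimmers, and no volume comparison is needed.

We will report the percentage for every mesh, then the mean and spread for each bath, with meshes as the replicates. The difference between baths will be given with a confidence interval. Both control groups will be scored identically to show background mortality and losses from the cryoprotectant.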